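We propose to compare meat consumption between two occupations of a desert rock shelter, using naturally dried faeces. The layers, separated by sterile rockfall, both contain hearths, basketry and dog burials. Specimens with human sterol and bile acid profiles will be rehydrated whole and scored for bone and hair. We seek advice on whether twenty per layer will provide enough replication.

Mixing between occupations is the usual objection, but the rockfall answers it. My concern is that one test decides what counts as a replicate. A signature established against a limited range of sources may admit others, and more sampling won't dilute them. Cell biologists meet this when they sort heart-lining cells by markers that blood-vessel cells also carry, and obtain a profile inflated with vessel genes.

Here the unwanted members would be dog droppings. Their bone and hair would exaggerate human meat eating, and a change in dog numbers could pass for a change in diet. Limited evidence from settlement coprolites shows that human lipid profiles can accompany abundant dog DNA. For dried desert material, this is a suspicion to test.

Lipids alone cannot establish your sample size, so schedule host DNA testing before rehydration. Take about 0.25 g from inside every candidate, however ordinary, and sequence 2–4 million shotgun reads. Compare dog and human counts against blanks and sediment, checking for ancient damage. Exclude dog-dominated specimens as possibly canine, and base your power calculation on those where both methods agree.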